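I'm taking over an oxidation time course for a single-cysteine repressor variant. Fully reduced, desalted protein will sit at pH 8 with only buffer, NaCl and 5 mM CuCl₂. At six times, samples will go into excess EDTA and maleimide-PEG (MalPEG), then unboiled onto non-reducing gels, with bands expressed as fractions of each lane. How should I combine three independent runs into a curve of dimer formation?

Uneven loading is the usual worry, but fractions within a lane cancel that. More interesting is that a reagent meets the protein before I see it, and detection chemistry can create forms that weren't there. After polysulfide treatment, this repressor's dimers can turn into DTT-reversible PEGylated monomers during labeling, probably through cleavage of a bridge containing extra sulfur. That would flatten my curve.

But such a bridge needs a sulfur donor, and my mixture has none. Copper gives ordinary disulfide dimers, which survive MalPEG.

I can use the labeled lanes as planned. For each, I'll divide dimer intensity by the sum of dimer and all monomer, shifted or not. Then I'll plot the mean and standard deviation of the three runs at each time.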